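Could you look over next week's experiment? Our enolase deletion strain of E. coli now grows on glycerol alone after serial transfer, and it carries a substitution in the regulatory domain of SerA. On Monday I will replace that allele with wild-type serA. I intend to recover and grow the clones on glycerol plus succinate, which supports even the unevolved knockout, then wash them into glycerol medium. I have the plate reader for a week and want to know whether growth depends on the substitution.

Change the medium before you make the clones. Use M9 with 40 mM succinate and xylose for recovery plates and precultures. Try 5 to 10 mM xylose, although that range has not been optimized.

Your revertant keeps its other adaptations, and many different serA mutations can relieve feedback inhibition again. With glycerol present, those mutants can multiply even though succinate lets every cell grow. Washing will not remove them, so the substitution could look unnecessary. Xylose feeds the same side of the enolase block by another route. Why it reduces escape is unsettled, so keep watching for late growth.

Start about eight precultures from separate verified colonies, passage them minimally, and treat the parent identically. Wash three times in carbon-free M9 (6,000 × g, three minutes). Inoculate at OD600 0.01 into M9 with 20 mM glycerol, including succinate-supplemented viability wells.

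Plot individual curves for at least five days. Sequence all of serA from any revertant that grows, and if it is unchanged, retest isolates and sequence their genomes. Viable but flat revertants beside a consistently growing parent support necessity.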